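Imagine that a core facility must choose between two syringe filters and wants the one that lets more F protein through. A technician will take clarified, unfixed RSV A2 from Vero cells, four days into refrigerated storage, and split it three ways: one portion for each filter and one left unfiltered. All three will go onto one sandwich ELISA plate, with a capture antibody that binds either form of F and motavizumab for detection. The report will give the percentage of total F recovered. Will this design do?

It will. Some of you will have paused at the four days, so let us recall what storage does. In unfixed stocks like this one, the prefusion-specific epitope fades quickly at 4 °C, with hardly any left by the third day. That would ruin an experiment that detected with AM22, or one that drew conclusions about antibodies against prefusion F.

Now look at what the technician is measuring. Motavizumab recognizes F in both its prefusion and postfusion conformations, and so does the capture antibody. The facility wants to know how much F gets through a filter, and nothing in the report depends on the prefusion share. The loss of that epitope therefore gives no reason to order a new harvest or to fix the virus.

So the technician should titrate the three portions, read their concentrations from the linear part of the standard curve, and correct for dilution. Divide each filtrate's concentration by that of the unfiltered portion, multiply by 100, and choose the filter with the better recovery.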